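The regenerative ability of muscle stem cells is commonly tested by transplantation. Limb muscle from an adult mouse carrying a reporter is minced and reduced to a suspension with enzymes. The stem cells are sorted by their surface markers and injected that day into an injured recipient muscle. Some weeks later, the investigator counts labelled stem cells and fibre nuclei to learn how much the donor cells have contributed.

Avoiding culture does not guarantee potent cells. Digestion itself activates the stress kinases p38 and JNK, lowering survival and engraftment, and cooling after a conventional 90-minute incubation comes too late. Inhibit both from harvest through sorting, using 10 µM SB202190 and 2.5 µM SP600125, reduced to one-tenth strength in harvest medium and washes. Digest in collagenase and dispase for 20 minutes at 37 °C, let the fragments settle, and transfer the released cells into ice-cold buffer containing both drugs. Give the remainder 20 minutes in fresh digestion solution, then pool the fractions.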